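Mass spectrometry can be used to work out the order in which an enzyme adds two hydroxyls to arginine. But the finished product probably sheds a hydroxyl while samples stand, creating an apparent intermediate that the enzyme may never have made.

A gel measures how much SpyCatcher protein has bonded to its partner, SpyTag. Boiled samples can apparently continue coupling in storage, perhaps through refolding, which inflates the result. Both methods risk counting products formed after the intended endpoint.

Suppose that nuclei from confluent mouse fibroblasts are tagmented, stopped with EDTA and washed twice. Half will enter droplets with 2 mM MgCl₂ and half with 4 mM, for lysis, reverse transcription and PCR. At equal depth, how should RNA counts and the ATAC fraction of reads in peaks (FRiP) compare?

Look for chemistry that outlives the stop.

| Case | Stop | Wait | Probable late product |
|---|---|---|---|
| Arginine | Quench | Standing | False intermediate |
| SpyCatcher | Boiling | Storage | Extra conjugate |
| Nuclei | EDTA, washes | Droplet incubation | Off-peak fragments |

At 4 mM, expect more RNA but lower FRiP, probably because residual Tn5 cuts released DNA and free adapters prime amplification.

Prompt analysis helps the first two cases, but this incubation is essential. Instead, put 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked adapter-complementary oligonucleotide, as final concentrations, into the 4 mM mix before making droplets. FRiP then recovers to near the 2 mM value, and the extra RNA remains.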